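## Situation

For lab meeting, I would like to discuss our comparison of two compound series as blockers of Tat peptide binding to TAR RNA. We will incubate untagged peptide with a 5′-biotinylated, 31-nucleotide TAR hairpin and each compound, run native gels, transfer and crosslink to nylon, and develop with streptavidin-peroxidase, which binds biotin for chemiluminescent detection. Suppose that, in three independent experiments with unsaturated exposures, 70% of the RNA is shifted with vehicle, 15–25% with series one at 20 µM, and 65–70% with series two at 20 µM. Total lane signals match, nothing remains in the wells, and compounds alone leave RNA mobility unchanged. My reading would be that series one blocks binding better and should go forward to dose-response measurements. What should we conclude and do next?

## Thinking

The proposed reading requires that a weaker shifted band mean less peptide bound to TAR. In the binding reaction, the peptide is untagged and the RNA carries only a small terminal biotin, away from the bulge where Tat is known to bind. The 70% shift with vehicle shows that this RNA binds well, while leaving the assay responsive to inhibition.

During incubation, series one could degrade or precipitate the RNA, removing the complex without blocking anything. Matching lane totals and empty wells argue against both, since the signal lost from the shifted band is recovered in the lane. A compound could also change RNA migration and confuse the band assignments, but compounds alone leave mobility unchanged.

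In the gel, complexes are separated from free compound, so a rapidly dissociating inhibitor from series two might conceivably be lost and allow rebinding. However, free Tat peptide is strongly cationic and moves away from the RNA once the field is applied, leaving little opportunity for that. There is no positive reason to suspect hidden activity in series two.

At transfer and detection, free and bound RNA might be recovered unequally, but totals would then change as the shifted fraction fell from 70% to about 20%, and they do not. Streptavidin arrives only after separation and crosslinking, so it cannot disturb the binding equilibrium. Interference with peroxidase is similarly implausible after electrophoresis and membrane washing, and the exposures are unsaturated.

The remaining uncertainty concerns mechanism. Series one might occupy the RNA or act on the peptide, and a single concentration says nothing about selectivity. Those questions matter for later development, but the present claim is only that it blocks this interaction better, and concentration dependence is the natural next thing to learn.

The conclusion can be held with good confidence. Across three independent experiments at 20 µM, series one reduces the bound fraction by roughly 65 to 80%, whereas series two has little or no effect under the same conditions. Series one should go forward to dose-response measurements using the existing assay.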